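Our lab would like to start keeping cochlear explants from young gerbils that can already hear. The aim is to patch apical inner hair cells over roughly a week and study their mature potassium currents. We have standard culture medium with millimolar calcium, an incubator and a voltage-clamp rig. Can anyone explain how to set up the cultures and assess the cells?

The currents you will record come from fast BK channels and slower potassium channels, and the mature combination depends on continuing transduction. Millimolar calcium suppresses the resting transducer current, which helps maintain BK, at least partly by depolarising the cell. In standard medium, your cells will stay recordable for at least eight days but lose BK by about day 5. A large slow current remains, so survival and total current hide the change. On thinner evidence, the immature inward rectifier I_K1 can also return.

1. Use gerbils aged 18–24 days. Keep explants at 37 °C on collagen-coated coverslips in 100–150 µl DMEM/F12 with 10 mM HEPES, 2% or 7% serum and 10 µg/ml ampicillin.
2. Add 2.2 mM HEDTA to buffer this medium to about 40 µM calcium. This is the main step, and it retains BK longer. Permanent retention and prevention of I_K1 are not established.
3. Check attachment, and synaptic release if you need it, because low calcium may disturb both. The alternative is 40 mM potassium with 1.3 mM calcium, which delays BK loss less effectively.
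4. Include acute tissue and equally old untreated cultures. The first shows the mature state, and the second shows what your medium change achieves. Record the acute basolateral currents in standard 1.3 mM calcium.
5. Measure BK near −25 mV, at either 0.7 or 1.0 ms into the step, keeping that choice constant. Look for I_K1 with hyperpolarising steps from −64 mV.
6. If you want to test dependence on transduction, add 50 µM d-tubocurarine to some low-calcium cultures. It removes the BK benefit and produces more I_K1 than ordinary medium does, but remember that it also blocks nicotinic receptors and SK channels.

Use the low-calcium cultures for as long as they keep the mature properties you need, and use acute tissue if they cannot.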